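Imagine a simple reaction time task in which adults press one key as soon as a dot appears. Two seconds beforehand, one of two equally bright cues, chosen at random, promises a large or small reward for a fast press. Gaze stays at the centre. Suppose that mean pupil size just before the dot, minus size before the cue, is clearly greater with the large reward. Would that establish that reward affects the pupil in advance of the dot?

The answer follows from what can contribute to each sample.

1. Write the recorded diameter as D(t) = B + L(t) + A(t) + T(t) + noise. Here B is the level before the cue, L is the light response to the cue, A is any further change during the wait, and T is the response to the target.

2. Average D over the pre-target window and subtract the pre-cue mean. This removes B. Because the dot has not appeared, T is zero. The resulting score is S = mean L + mean A + noise.

3. For each participant, average S within each reward level and subtract small from large. With matched cues, the light terms cancel, leaving ΔS = Δ(mean A) + noise.

4. Test ΔS against zero across participants. A reliable difference means that the promised reward changed the pupil before the target arrived.

5. Notice that the inference does not work in reverse. A ΔS near zero concerns only one window measured from one reference. In cued Stroop tasks with a fixed delay of about two seconds, this score shows no reward effect, although larger performance-dependent rewards make the pupil dilate faster around onset. There, one fits D(t) = a + bt to each participant's condition averages from −700 to +300 ms and compares b. Size immediately after onset, measured from a pre-target baseline, detects that effect too, so the improvement need not come from taking a rate.

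6. Apply this to the key-press task. The danger in step 5 is mistaking a null score for an absent response, and here ΔS is clearly positive. Cue brightness cannot explain it, and neither can a dot that has yet to appear.

Report the baseline-corrected size difference with its confidence interval, and conclude that reward affects the anticipatory pupil response.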